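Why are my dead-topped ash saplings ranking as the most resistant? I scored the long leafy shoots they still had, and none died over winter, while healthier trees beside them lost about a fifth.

Most likely you compared vigorous sprouts with the healthier trees' ordinary shoots. Long leafy shoots on a dead-topped ash are usually regrowth from the collar or below the damage. Assuming this is ash dieback, very vigorous sprouts can show little leaf necrosis and survive the winter even on highly susceptible trees, so scoring only those makes the sickest saplings look best. Why they escape is uncertain, and it may not last.

The next possibility is small numbers. If the true loss rate were one in five, a sapling with five shoots would still lose none about a third of the time. Check the counts, and analyse dead shoots out of the total with tree as the replicate.

You may also have scored too early. Thick, vigorous shoots can carry lesions through winter and only be girdled later, so check again after leaves have fully flushed.

The quickest way to separate these is to revisit about ten saplings from each group and trace the scored shoots to their bases. Shoots sprouting from the collar or the stem below a dead leader point to regrowth, while sunken or discoloured bark around leaf scars points to delayed death. Count the leaf scars on the scored year's growth as well. More than about 20 is a rough guide to a very vigorous shoot, but check that cutoff by plotting survival against leaf count. Look at the dead tops too. If they lack typical lesions and show browsing, breakage or frost damage, those trees may not be especially susceptible after all.

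For the ranking, use the percentage of the whole crown that is dead, including old damage, scored in July. Record leader death, stem lesions and basal lesions alongside it, and keep regrowth as a separate measure. Include any dead saplings in the worst class. Existing photographs may let you rescore without losing a season.

If you still want shoot survival, tag comparable ordinary branch shoots in June and follow them for two years, analysing vigorous sprouts separately. Where a sapling has only sprouts left, enter ordinary shoot survival as missing and rely on its crown score. Until then, I wouldn't select any of the dead-topped trees as resistant, since their healthier neighbours are the better candidates.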